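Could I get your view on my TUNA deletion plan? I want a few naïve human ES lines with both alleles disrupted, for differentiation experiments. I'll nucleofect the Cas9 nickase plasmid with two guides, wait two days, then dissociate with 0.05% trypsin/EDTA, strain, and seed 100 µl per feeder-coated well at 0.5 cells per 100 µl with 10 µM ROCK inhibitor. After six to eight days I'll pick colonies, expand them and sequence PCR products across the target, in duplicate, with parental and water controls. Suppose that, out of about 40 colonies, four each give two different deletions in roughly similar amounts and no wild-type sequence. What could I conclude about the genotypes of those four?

Let's follow a cell through and ask what else could give us two deletions and no wild type. Trypsin/EDTA and straining can leave doublets, and ROCK inhibitor keeps passengers alive along with single cells. At 0.5 cells per well, about 23% of occupied wells start with more than one cell, although fewer will have two survivors. So could we have picked a mixture? Both founders would have to lack amplifiable wild type, contribute only two deletion sequences between them, and grow about equally. That is much less likely than one cell with two edited alleles, and wouldn't plausibly explain all four.

Next, the plasmid can keep making nickase after we seed at two days, so a colony could become mosaic. But late editing usually leaves residual wild type, three or more alleles, or unequal proportions. We see none of those, though ordinary sequencing could miss a small subpopulation.

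Then we have the feeders, which bring their own DNA. TUNA contains a highly conserved stretch, so even mouse feeders might amplify. But they never received the nickase, so they would add an intact or recognisably mouse sequence, and could neither create different deletions at our cut sites nor selectively hide the human wild type. The medium, coating and strainer offer no route to that pattern either.

We can therefore conclude that the four are very likely compound heterozygotes, with a different deletion on each TUNA allele. Seeing two alleles also answers the usual worry that one failed to amplify, assuming normal copy number. We can expand them, with the usual karyotype check before differentiation. Because TUNA is a long non-coding RNA, whether these genotypes are functional nulls depends on what was removed, so we should map the deletions and check the remaining transcript before calling them knockouts.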